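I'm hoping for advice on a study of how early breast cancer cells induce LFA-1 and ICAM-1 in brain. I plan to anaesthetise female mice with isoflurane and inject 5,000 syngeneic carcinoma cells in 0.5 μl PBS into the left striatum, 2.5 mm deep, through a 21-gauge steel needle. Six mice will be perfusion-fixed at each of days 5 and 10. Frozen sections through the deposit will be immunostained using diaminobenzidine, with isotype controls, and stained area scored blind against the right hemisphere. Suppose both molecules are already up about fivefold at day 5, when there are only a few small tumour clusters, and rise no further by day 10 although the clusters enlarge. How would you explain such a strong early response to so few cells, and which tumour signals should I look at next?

Before attributing this to the cells, consider what else the left striatum receives. A 21-gauge needle is about 0.8 mm across, and the mouse striatum is only roughly 2 mm wide. Driven 2.5 mm deep, the needle disrupts roughly 1.3 cubic millimetres of tissue, on the order of a hundred times the volume of 5,000 cells. Such a wound raises ICAM-1 on vessels and glia and gathers LFA-1-bearing microglia and leukocytes for days to weeks.

Your sections pass through that wound, while the right hemisphere has never been punctured. Isotype controls and blind scoring cannot separate injury from tumour. The time course also fits injury, since staining is strong when there is little tumour and does not follow its growth. A fading wound response could be masking a growing tumour response, but these data could not tell you that.

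Add mice injected identically with PBS alone at both days 5 and 10. If possible, switch both groups to a pulled glass capillary with a tip below roughly 100 μm, and map staining relative to the track and to clusters lying away from it. Intracardiac delivery would offer a further test without puncturing the brain.

The needle injury is the likeliest explanation for much of the early fivefold rise. I would postpone choosing tumour signals until you see staining in excess of that in time-matched PBS controls.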